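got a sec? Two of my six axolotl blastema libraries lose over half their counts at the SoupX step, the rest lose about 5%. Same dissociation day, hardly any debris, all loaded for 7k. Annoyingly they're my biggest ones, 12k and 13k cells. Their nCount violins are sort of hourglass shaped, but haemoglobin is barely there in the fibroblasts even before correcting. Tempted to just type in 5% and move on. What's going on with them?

My best bet is that the cell caller let thousands of empty droplets through in those two. Getting 12k to 13k from a 7k target, with an hourglass violin, suggests real cells in the upper lobe and soup in the lower. SoupX treats those barcodes as almost wholly contaminated cells, which can inflate its estimate severalfold and strip counts from the real cells too. Hold off typing 5%, as that would leave the empties in.

To check, mark the called cells on each barcode rank plot, split them at the violin's waist, and compare the lobes' markers and mitochondrial fractions. The possibilities, likeliest first, are:

1. The lower lobe is empty droplets. Expect a knee near 7k, with the extra barcodes lacking their own markers and matching the soup profile. Rerun Cell Ranger with --force-cells, starting around 8,400 (20% above target), since --expect-cells sets no cap. On a log UMI histogram, the low peak should shrink but stay visible. If it vanishes, raise the number, as you may be cutting real cells. Remove the remaining low peak at each library's own trough. Then recluster and rerun SoupX with the full raw matrix as background.

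2. It contains real cells with little RNA, or damaged ones. Blood cells will have distinct markers and can stay (skip the cap if so), while damaged cells usually have high mitochondrial fractions and should go. Check that your axolotl reference includes mitochondrial genes, then re-estimate with the cleaned clusters.

3. The soup really is heavy. Clean fibroblasts argue strongly against this, provided haemoglobin is prominent in the soup profile. If it isn't, check another abundant transcript they shouldn't express, such as an epidermal marker. If that is everywhere, try CellBender on the raw matrices.

I'd expect the estimates to fall near 5% after recalling cells. Check that they hold steady at a few nearby cell counts. If they stay high while the retained cells look clean, estimate from genes those cells shouldn't express, or use setContaminationFraction(sc, 0.05) and confirm your conclusions hold at 10%.

Redo doublet detection afterwards, because the inflated cell counts will also have inflated the expected doublet rate.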